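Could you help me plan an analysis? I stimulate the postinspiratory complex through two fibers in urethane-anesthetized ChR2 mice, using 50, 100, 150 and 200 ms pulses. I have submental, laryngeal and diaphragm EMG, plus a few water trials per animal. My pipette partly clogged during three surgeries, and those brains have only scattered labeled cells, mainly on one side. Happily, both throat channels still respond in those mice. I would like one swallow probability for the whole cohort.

The scattered, mostly one-sided labeling is what catches my eye. Such expression can drive both muscle groups without coordinating them, so two active channels may add false swallows to your total.

Start with lag, which is laryngeal peak time minus submental peak time. Confirm that it is positive in the water trials, then measure it for every light response. Next, see whether bursts continue beyond your 50 ms pulses, and fit burst length against pulse length for each pattern within each mouse.

Accept as swallows the events with positive lag that outlive brief light and barely change in length. If the larynx peaks first and both bursts remain inside the pulse, growing as it grows, label the event an atypical mixed response. Keep that apart from mainly laryngeal activation and from no response, and mark unclear trials.

Pool only true swallows, and present mice with atypical responses separately. This pattern is still a provisional expectation, so have someone count cells on each side without seeing the traces, and compare response type with both total and imbalance.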